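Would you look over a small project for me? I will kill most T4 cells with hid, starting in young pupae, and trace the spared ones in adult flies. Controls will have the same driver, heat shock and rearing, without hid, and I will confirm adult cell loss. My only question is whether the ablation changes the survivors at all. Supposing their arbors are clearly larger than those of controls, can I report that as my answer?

Yes. T4 signal lingers for days after hid begins, which matters if you interpret an unchanged feature or claim that growth occurred without neighbours. You are asking only whether the treatment has an effect, and clear overgrowth answers that even if removal was incomplete during growth. You do not need a pupal time course. Trace the arbors blind, compare matched regions, and treat each fly as a replicate. If the enlargement is clear, report that ablation causes the survivors to overgrow, leaving the mechanism open.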